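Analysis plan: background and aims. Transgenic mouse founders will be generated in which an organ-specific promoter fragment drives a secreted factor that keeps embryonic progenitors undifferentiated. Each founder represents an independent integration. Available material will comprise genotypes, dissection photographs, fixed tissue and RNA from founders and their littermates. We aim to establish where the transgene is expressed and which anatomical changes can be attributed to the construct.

Scope. Collection will extend beyond the published promoter domain. A factor that maintains progenitors may preserve cells that normally use the promoter only faintly and briefly, creating a lasting source in another organ. Pdx1-driven FGF10, for instance, should be expected to malform the lung in around half of founders. For other constructs, such an effect is a possibility to test.

Candidate organs. We will list organs that share the target's developmental origin and respond to the factor, judged by receptor expression and knockout phenotypes. Their wild-type buds will be stained for the promoter's endogenous gene product at sensitive exposures. Late absence will not qualify any organ as a control. For a Pdx1-FGF10 construct, lung will be included automatically.

Sampling. Embryos will be collected before birth so that lethal phenotypes are retained. Candidate organs from every founder will be inspected for altered size and branching, and kept. Every lobe or subdivision will be processed and recorded separately. This takes priority, because an abnormality may occupy one lobe alone.

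Expression. Local production will be established by transgene-specific RT-PCR and by in situ hybridization at several levels. Protein staining alone is insufficient, since secreted protein travels beyond small producing clusters.

Controls. Nontransgenic littermates will serve as negatives. Normal-looking transgenic subdivisions will form a separate comparison group, as earlier exposure cannot be excluded.

Attribution. A founder will count as affected in an organ if any subdivision is abnormal. Recurrence across founders will implicate the construct. The chance of seeing an effect of frequency p at least once in n founders is 1 − (1 − p)^n, or about 97% for five founders at one half. That frequency is only a rough guide, so malformation and transcript detection will be tallied separately.

Interpretation. We will co-stain for the factor and the endogenous protein. Abnormal persistence will support progenitor maintenance without excluding missing repressor elements in the fragment.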